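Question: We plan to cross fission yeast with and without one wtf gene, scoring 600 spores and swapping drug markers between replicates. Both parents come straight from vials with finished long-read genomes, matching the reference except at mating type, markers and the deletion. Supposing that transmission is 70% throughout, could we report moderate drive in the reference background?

Best answer: Most people would suspect a marker's fitness cost, but your swap covers that.

You are also letting particular stocks represent a standard background, and stocks can carry activities that get charged to the experiment. Protein made in E. coli, for instance, can arrive phosphorylated, probably by the host, and flatter the kinase being tested. In wtf crosses, gene conversion can turn a related gene into an antidote, making a strong driver look mediocre.

That requires an unnoticed sequence change in a parent. Your assemblies cover the related genes in the very stocks being mated, and show none. Go ahead and score the spores as planned, and report 70%, with its confidence interval, as this gene's transmission in the reference background.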